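A measurement that responds to several things exaggerates the one it is named after. Calipers closed around a small tumour in a mouse's cheek also grip muscle, and can register substantial volume where hardly any tumour exists. Repeating the reading preserves the error, whereas imaging can separate the growth from normal anatomy.

Similarly, the blood protein ANGPTL3 inhibits a fat-processing enzyme when assembled in threes, but appears to circulate mostly as inactive single chains. Ordinary antibody tests count both forms and overstate the active supply. Both measurements include a bystander.

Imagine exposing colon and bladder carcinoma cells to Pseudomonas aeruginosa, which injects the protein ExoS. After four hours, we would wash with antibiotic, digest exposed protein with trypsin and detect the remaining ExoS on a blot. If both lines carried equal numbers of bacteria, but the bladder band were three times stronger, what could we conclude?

Here too, everything detected gets one name, although material from another source would read the same. Injected ExoS corresponds to the tumour or the active assembly. The muscle, or the single chains, would be ExoS from swallowed bacteria, which trypsin also spares. The bladder cells might merely swallow more.

We could claim only more cell-associated ExoS. Cell lines with equal binding can differ severalfold in uptake of this usually external bacterium, and the band can track that difference, though the evidence is correlative. Colony counts hide the distinction. Instead, stain outside bacteria in one colour, then open the cells and stain all bacteria in another. Tally inside and outside separately across roughly 150 cells per condition. Similar uptake would leave injection a reasonable explanation, while a threefold excess inside bladder cells could account for the whole result.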